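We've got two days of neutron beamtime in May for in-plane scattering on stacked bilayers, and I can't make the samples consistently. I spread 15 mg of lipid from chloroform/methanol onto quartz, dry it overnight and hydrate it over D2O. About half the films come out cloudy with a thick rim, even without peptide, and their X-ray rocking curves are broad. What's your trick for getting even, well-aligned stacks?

The likeliest cause is uneven drying, with too much lipid collecting at the rim.

1. Clean the quartz until water sheets off, then dry and level it.
2. Spread about 0.5 to 1 mg/cm², using extra plates if needed.
3. Try 1:1 chloroform/trifluoroethanol, rocking the plate gently in a fume hood as it dries (the rock and roll method).
4. Remove residual solvent under vacuum overnight.
5. Anneal over D2O for 12 to 48 hours above the lipid's chain-melting temperature, keeping the lid slightly warmer to prevent drips.

Cloudiness before hydration points to casting or humid room air, while cloudiness afterwards suggests condensation, so try 97% humidity over saturated potassium sulfate in D2O. If rocking curves stay broad, dry down small vesicles from salt-free water instead.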